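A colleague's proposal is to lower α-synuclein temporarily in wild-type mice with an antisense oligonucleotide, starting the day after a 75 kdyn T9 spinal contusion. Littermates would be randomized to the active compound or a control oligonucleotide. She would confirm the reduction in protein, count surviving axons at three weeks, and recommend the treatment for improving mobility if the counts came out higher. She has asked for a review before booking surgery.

Add blind, drug-free walking scores, and make any claim about mobility depend on them. In B6;129 mice that lack α-synuclein from conception, this contusion spares more axons just above the lesion centre but leaves stepping about two points below controls on the nine-point Basso Mouse Scale (BMS). Viral knockdown can modestly help after milder contusions, but neither finding establishes what temporary lowering after injury will do. Should her mice behave like the knockouts, she would recommend a treatment that worsens walking.

1. Score both groups on days 7 and 14, with no stimulant drug, and continue through the third week. If treated mice do no worse, ordinary BMS is sufficient.
2. If they lag, try the challenge that briefly improves the knockouts. After scoring on days 7 and 14, give both groups the dopamine D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally.
3. Rescore blind after 15 minutes, recording stepping on the soles (BMS of at least 4).
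4. Compare movement time with and without the agonist to look for general stimulation.
5. Keep the axon counts, since walking scores alone could conceal tissue protection.

She might ask, "Why do the knockouts walk badly, and would you advise differently if we knew?"

Too little dopamine drive to surviving circuits is one guess. Genetic background is a serious alternative wherever controls are bred separately. The agonist response does not settle it, because the drug might help any low scorer. To pursue the cause, I would first try equally impaired controls, with both groups randomized to agonist or vehicle, and measure lumbar dopamine release if the α-synuclein-depleted group gained more.

My advice stands under either explanation, because an axon count does not measure walking. Book the surgery with both outcomes included, and recommend the treatment for mobility only if unaided stepping improves.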